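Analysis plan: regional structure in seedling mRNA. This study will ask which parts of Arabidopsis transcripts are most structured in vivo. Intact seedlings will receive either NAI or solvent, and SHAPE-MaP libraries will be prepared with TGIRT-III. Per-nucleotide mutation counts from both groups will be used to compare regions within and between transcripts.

Although usually highly SHAPE-reactive, adenine gains the least signal in this system. Evidence is limited and the cause unknown, so low adenine reactivity alone will not be scored as pairing. Before normalization, we will plot cumulative treated and control mutation rates by base at well-covered positions. Should adenine lag, we will compare bases at exposed, unpaired ribosomal RNA sites. Weak adenine signal there would implicate the assay, whereas normal signal would suggest real pairing or protection elsewhere. We will also repeat regional comparisons without adenines and report as structured the regions that remain quiet.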